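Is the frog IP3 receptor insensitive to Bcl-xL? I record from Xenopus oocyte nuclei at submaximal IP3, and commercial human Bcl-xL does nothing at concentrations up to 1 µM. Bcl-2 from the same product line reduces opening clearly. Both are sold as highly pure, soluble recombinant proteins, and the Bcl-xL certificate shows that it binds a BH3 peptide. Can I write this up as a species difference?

Check the residue range first, because commercial versions often omit the C-terminal anchor. Limited mammalian evidence suggests that this omission disables Bcl-xL at IP3R1 while sparing purified Bcl-2, so your control cannot vouch for it. Peptide binding shows only that the soluble core works. Obtain residues 1–233 and verify the tail by intact mass, as it can be lost during expression. Confirm that nanomolar doses protect dye-loaded liposomes from activated Bax, then patch it beside your current stock. Consider a species difference only if that validated protein also fails.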